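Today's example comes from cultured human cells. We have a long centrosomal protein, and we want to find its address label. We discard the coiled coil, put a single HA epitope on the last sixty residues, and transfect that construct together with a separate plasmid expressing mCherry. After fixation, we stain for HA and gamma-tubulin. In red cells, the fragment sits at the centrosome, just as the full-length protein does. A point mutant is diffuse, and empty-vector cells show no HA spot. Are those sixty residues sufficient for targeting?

Before you answer, ask what is physically attached to the fragment. That matters whenever we cut away a domain that holds subunits together. A fragment may bind too weakly alone and yet localize well if its tag pairs it up. There is limited evidence from bacteria that mCherry, nominally a monomer, can provide that help. A diffuse point mutant would not warn you, since it shows only that the sequence is needed. With an mCherry fusion, we would therefore compare a strictly monomeric GFP with dimerizing mutants of the same GFP.

Now look at where our mCherry is. It comes from a separate plasmid and merely marks transfected cells. The fragment carries only a short epitope, with no fluorescent protein to pair it. The antibodies have two arms, but they arrive after fixation, when the fragment is already in place. So we take the ordinary reading and do the ordinary analysis.

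First, check on a blot that the fragment and its mutant are the expected size and present in similar amounts. Second, choose transfected cells without looking at their centrosomal HA signal, favoring modest expression. Third, locate each centrosome by gamma-tubulin and ask whether HA is enriched there over the nearby cytoplasm, using the empty-vector cells to judge background. Fourth, divide the cells showing enrichment by all the HA-positive cells you scored. About a hundred cells in each of three transfections is a reasonable plan, with the mutant and full-length protein treated identically.

If the pattern holds, write that these sixty residues are sufficient for centrosomal targeting in these cells. You have not shown that they act as a monomer, since they might associate with themselves or with the resident protein. Whether they can perform the whole protein's function is a question for another assay.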